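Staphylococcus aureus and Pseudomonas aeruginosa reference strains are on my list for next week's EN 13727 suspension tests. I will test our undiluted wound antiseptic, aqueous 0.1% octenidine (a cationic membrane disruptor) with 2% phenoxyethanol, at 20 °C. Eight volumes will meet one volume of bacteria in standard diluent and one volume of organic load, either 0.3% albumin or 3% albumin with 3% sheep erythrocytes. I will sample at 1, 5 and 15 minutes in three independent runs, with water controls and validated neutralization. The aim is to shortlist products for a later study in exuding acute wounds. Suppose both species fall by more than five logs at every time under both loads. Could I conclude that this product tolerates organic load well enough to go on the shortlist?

Albumin and erythrocyte membranes can both bind a cationic, lipophilic agent, so the first question is how much challenge your mixture provides. After mixing, you have 0.08% octenidine, about 1.3 millimolar as the dihydrochloride, and at most 0.3% albumin, about 45 micromolar. That is nearly thirty octenidine molecules per albumin, with the red cells adding a competing membrane surface.

Acute wound exudate can contain around 3% albumin, so a wound could be more demanding. Mixed equally with such fluid, your product would give about 0.8 millimolar octenidine against 0.23 millimolar albumin. The excess shrinks, but octenidine acts at micromolar to tens of micromolar concentrations, so much of it could be bound while useful activity remained, and phenoxyethanol contributes as well. Performance under continuing exudation is a fair question for the later study, but the difference does not undermine a shortlist.

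Carryover could exaggerate killing if octenidine kept working after sampling, particularly at one minute. Your validated neutralization addresses that, and the water controls show whether the bacteria survive the conditions without product. Three independent runs with both a Gram-positive and a Gram-negative species also make a chance pass unlikely.

Exceeding five logs everywhere could hide some slowing by the heavier load, because both conditions might reach the counting limit before your first sample. You therefore could not say that organic matter has no effect, or rank products that all reach that limit. Your proposed conclusion needs neither claim, however. It requires only that strong activity remains under a recognized dirty condition, and five logs within one minute would show that directly.

On those results, you could reasonably conclude that the product tolerates organic load well enough for the shortlist. I am confident in that reading, since the test suits a screening decision and the wound study will address clinical performance. Run next week's tests as you have described them.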